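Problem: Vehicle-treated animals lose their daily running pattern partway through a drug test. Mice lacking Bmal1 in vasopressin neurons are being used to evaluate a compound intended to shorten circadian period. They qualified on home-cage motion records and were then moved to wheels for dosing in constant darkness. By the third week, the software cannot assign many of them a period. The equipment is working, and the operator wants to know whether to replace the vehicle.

Check undosed mutants before changing the vehicle. This genotype commonly keeps a faint home-cage rhythm yet stops running rhythmically after some 10–20 days in darkness, so qualifying on motion does not guarantee a lasting wheel rhythm. Follow undosed and vehicle groups for four weeks, logging motion too, ideally with and without wheels. Test each animal's first and last weeks separately by chi-square periodogram, and compare treatments only within one assay and week. Similar loss in undosed mice argues against the vehicle. Results differ between facilities, so confirm the pattern locally.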